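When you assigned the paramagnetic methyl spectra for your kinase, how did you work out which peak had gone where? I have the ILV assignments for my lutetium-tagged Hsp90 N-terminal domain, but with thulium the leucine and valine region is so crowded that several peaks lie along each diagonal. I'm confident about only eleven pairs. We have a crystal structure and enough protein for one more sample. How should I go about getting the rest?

I have no kinase assignments of my own to draw on, but the usual method is to fit a tensor, predict the shifts and assign iteratively. Eleven pairs is barely enough for eight parameters, so I'd proceed like this:

1. Fit the proton PCSs to your structure in Paramagpy or Numbat, restraining the metal near its modelled position. Omit each pair in turn to expose mistakes.
2. If your samples are also 15N-labelled, add amide PCSs to strengthen the fit.
3. Predict the methyl positions, starting with isoleucines and resolved peaks. Accept only unique matches with nearly equal proton and carbon shifts in ppm, then refit and repeat.
4. Try both alternatives wherever leucine or valine methyls lack stereospecific assignments. Leave out the mobile ATP lid initially, and expect methyls close to thulium to vanish.
5. Record both samples at two or three temperatures. PCSs generally shrink on warming, so peaks move towards their diamagnetic partners.

Save the last sample until you see what remains ambiguous. I'd then use the same tag with ytterbium, whose smaller shifts usually put peaks partway along the same diagonals, although it needs its own tensor fit. If you can express again and overlap is the main obstacle, stereospecific methyl labelling is better, because it halves the leucine and valine peaks. Leave doubtful pairs unassigned, since wrong ones bias every later prediction.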